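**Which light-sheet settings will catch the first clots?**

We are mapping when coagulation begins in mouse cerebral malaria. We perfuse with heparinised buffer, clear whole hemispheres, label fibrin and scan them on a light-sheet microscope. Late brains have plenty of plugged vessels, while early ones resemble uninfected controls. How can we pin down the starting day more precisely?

**Best answer:** Most people would first increase magnification, but no objective can recover material that has left the brain. Early coagula are mobile and short-lived, and your heparinised flush probably carries them away. Your scans therefore date firm deposition.

At each time point, add brains collected without heparin or perfusion, halved and immersed in cold 4% paraformaldehyde for about 24 hours. Count discrete fibrin-positive aggregates against unperfused, uninfected brains with matching fixation delays. An early excess confined to unflushed tissue suggests washout. This alternative needs piloting, ideally against live cortical imaging.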